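Fluorescent dextran is supposed to tell us how fast a cell drinks. But fly cells start releasing it within minutes. The actin inhibitor Latrunculin A slows both drinking and release, so with long labelling, treated cells catch up and look normal. A one-minute pulse exposes the defect. Whatever the tracer, a cell's contents depend on its losses as well as its gains.

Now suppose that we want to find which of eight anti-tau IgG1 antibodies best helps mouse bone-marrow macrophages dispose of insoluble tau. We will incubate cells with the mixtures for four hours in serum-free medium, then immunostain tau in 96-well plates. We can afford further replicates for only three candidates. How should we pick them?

We have a single late reading of cargo that cells can get rid of, so any treatment that slows disposal will flatter itself. Tau is our dextran, and digestion replaces release. Replicate the brightest three, and we may spend the budget confirming the worst clearers. Nor can we borrow the short pulse, since we don't know that any early endpoint isolates tau uptake.

In primary microglia, effective IgG1 can cut staining to about half of control. Without Fcγ receptor engagement it reaches about double, apparently because incoming complexes are poorly degraded. Macrophages may differ, so establish the direction before allocating replicates. Include wells given anti-CD16/CD32 from 1.5 hours beforehand, titrated up to about 3 µg/ml. If receptor-driven clearance is dimming the cells, blockade should bring tau back. In that event, take the three that lower tau most against isotype into three independent preparations.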